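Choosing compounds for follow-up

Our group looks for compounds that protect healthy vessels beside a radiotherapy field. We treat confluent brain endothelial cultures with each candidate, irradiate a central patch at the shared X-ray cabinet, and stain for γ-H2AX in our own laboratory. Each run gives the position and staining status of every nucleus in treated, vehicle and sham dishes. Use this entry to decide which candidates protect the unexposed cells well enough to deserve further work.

1. Add compounds before exposure, then leave dishes warm and motionless in the cabinet until fixation, with no medium change. This matters most. Cells appear to renew the signal through ATP, IP3 and calcium, and carrying probably disperses the messengers collecting above them. Damage can drop millimetres away, leaving less for a compound to prevent. Uneven handling could even make an inactive compound look protective.

2. If dishes must travel, run moved and stationary sets with separate shams and identical fixation times. Travelling shams alone cannot reveal the loss, since they have no radiation-induced signal. Without both sets, mark damage scores as probable underestimates and rankings as provisional.

3. Put radiosensitive film under each dish and draw the border at two thirds of maximum intensity. Confirm that a dose at the film's detection limit causes no response, so that stray exposure is not mistaken for signalling.

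4. For each distance bin, calculate 100 × positive nuclei / total nuclei and subtract the matching sham percentage. Expect only a few to about ten percent, so verify low-magnification calls against high-magnification foci measurements.

5. Subtract the moved excess from the stationary excess in a band chosen beforehand. You need your own estimate because the evidence is slight, dilution is inferred, and no standard correction exists. Keep absolute values, as border normalisation can conceal an overall reduction.

6. Run time and dose series before settling the screening conditions. Damage may take several hours to peak and may barely rise with dose. Recheck the handling effect at your chosen time.

7. Include hemichannel or purinergic blockers to test the relay. Anything in the medium also reaches irradiated cells, so isolate bystander signalling by electroporating impermeant calcium, IP3 or reactive oxygen inhibitors outside the field, with vehicle controls.

8. Rank candidates by vehicle excess minus treated excess in stationary dishes, so that handling does not decide the order.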